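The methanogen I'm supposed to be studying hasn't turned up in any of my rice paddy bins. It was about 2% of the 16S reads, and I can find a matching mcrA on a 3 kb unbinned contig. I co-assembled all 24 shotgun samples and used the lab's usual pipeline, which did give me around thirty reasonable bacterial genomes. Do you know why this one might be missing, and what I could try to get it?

My best bet is that it assembled in pieces too short to bin, through low coverage or mixed strains. First, though, check the unfiltered bins with GTDB-Tk and CheckM2, since bacteria-only marker scoring can discard a good archaeal genome.

Next, check the mcrA contig's depth. Below about 10x in total, you probably need deeper sequencing of the richest sample, as 16S percentages can overstate abundance. High depth with many variants suggests strains, so reassemble the richest few samples, singly and together, with metaSPAdes.

Rebin with a 1,500 bp cutoff and coverage from all 24 samples, then refine in anvi'o using archaeal contigs that track mcrA. That gene can be left out even when its genome bins. If it has under about 1x in most samples, try merging similar samples into about ten groups to reduce coverage noise. This doesn't always help, so compare the bins both ways.

Failing that, try long reads or an enrichment on its likely substrate.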